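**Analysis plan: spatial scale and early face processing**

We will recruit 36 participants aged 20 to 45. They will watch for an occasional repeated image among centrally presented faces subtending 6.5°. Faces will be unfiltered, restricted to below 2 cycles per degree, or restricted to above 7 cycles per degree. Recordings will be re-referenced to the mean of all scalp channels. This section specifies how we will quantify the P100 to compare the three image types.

All image types will be quantified at PO7 and PO8, because small, central high-pass faces can yield an occipital negativity (O1, O2, Oz) where a P100 is expected. As laboratories report differing results, we will first examine polarity at these five channels, condition by condition. A collapsed waveform could obscure an inversion.

We predict no ordering of latencies or amplitudes. A single 60 to 140 ms window will be widened for all conditions if any peak reaches its boundary. Any condition lacking a positive lateral peak will receive no P100 score.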